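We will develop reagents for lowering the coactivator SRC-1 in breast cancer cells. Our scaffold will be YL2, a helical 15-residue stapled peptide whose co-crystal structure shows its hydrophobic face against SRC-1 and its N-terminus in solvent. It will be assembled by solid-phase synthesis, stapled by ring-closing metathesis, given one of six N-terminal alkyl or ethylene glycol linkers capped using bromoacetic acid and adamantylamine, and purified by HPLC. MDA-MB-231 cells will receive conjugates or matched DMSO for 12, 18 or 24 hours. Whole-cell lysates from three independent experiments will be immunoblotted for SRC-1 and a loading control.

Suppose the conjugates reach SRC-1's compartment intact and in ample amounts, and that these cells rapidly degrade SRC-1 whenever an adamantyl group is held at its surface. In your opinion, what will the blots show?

Hydrophobic tagging was developed with small ligands that enter cells, keep binding after modification and display the tag against their target. You have granted delivery and the degradation response, so the question is whether your peptide retains binding and presents the tag.

The linker and adamantyl group could disturb the helix or obstruct its binding face. However, the staple supports the helix, and you are attaching a flexible linker to an end that the structure places in solvent. With ample intracellular conjugate, affinity would have to fall substantially to prevent occupancy, and this design gives little reason to expect that.

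A solvent-facing tag might also sit too far from SRC-1. Yet the end of a short bound helix is still near the protein, and six flexible linkers offer a range of reaches. This is more likely to affect their ranking than to defeat the series.

I expect weaker SRC-1 bands with the conjugates than with matched DMSO, and an unchanged loading control. Given rapid degradation, loss should be evident by 12 hours and persist or deepen at 18 and 24 hours. Its extent will probably vary with the linker, and the blots will have to tell you which is best.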